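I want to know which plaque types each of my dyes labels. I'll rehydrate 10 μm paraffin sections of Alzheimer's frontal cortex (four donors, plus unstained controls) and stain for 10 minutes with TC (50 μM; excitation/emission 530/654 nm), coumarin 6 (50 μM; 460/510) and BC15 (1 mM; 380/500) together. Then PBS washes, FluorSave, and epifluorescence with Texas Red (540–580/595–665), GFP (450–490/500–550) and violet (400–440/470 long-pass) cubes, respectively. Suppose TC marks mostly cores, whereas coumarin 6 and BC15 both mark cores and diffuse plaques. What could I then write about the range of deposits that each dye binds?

Let's follow a coumarin 6 molecule through the experiment. It spends ten minutes finding a site in a plaque, stays there during the PBS washes because it is hydrophobic, and is mounted. Under the GFP cube it absorbs and emits green light, as intended. Then we switch to violet. Its broad absorption band, peaking at 460 nm, still takes up plenty of light at 400–440 nm, and its 510 nm emission passes straight through the 470 nm long-pass filter. We now record that same molecule as BC15.

Is that enough to matter? BC15 is excited on the flank of its 380 nm peak, while coumarin 6 is very bright and well excited. The twentyfold excess of BC15 in solution doesn't tell us how much remains bound. Coumarin 6 could easily supply the whole diffuse-plaque signal, so we could see this pattern even if BC15 bound nothing. Unstained sections won't reveal that, and emissions at 500 and 510 nm are too close for a simple filter change to separate. The reverse leak should be much smaller, because BC15 should absorb little at 450–490 nm. Neither green dye should contribute much through the Texas Red cube.

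Now let's follow TC. It arrives alongside an equal concentration of coumarin 6 and twenty times as much BC15, potentially competing for the same sites. Its red signal at cores is credible, but weak diffuse labelling could reflect competition or limited sensitivity.

We can write that, in this mixture, TC labels mainly cores and coumarin 6 labels both cores and diffuse plaques. We cannot yet assign any range to BC15, because its channel probably shows coumarin 6 to a substantial degree. We should stain adjacent sections with each dye alone, image each through all three cubes at the same settings, and identify the deposits by amyloid-β immunostaining. That will establish BC15's range and whether TC's core preference is its own.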